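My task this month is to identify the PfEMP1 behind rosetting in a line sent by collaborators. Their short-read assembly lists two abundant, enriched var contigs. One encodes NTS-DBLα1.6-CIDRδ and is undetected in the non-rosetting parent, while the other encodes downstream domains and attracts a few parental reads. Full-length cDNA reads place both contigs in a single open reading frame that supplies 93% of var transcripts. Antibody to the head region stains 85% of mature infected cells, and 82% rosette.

Two abundant entries make me pause. When a line expresses two different variants strongly, its cells may display both, and a passenger can be exclusive to the line and stain almost everything. That is sparsely documented, but it would justify testing both in parallel.

These contigs, however, are pieces of one transcript. At 93%, it leaves no room for an abundant competitor. The few parental reads do not create a second candidate, and may just reflect sequence shared among var genes. I can go ahead with ordinary confirmation of one variant.

1. I will take the full-length transcript as my candidate. Its DBLα1.6-CIDRδ head favors rosetting, although annotation cannot prove function.
2. I will express its NTS-DBLα, the usual erythrocyte-binding region, and its CIDR separately as a comparator and second immunogen. The downstream domains can wait.
3. I will incubate uninfected erythrocytes with each protein, starting at 100 µg/ml for an hour on ice, and measure binding by flow cytometry. Known rosetting and non-rosetting NTS-DBLα proteins will serve as controls.
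4. I will raise IgG against the NTS-DBLα and test rosette disruption at 0.1–100 µg/ml for an hour at 37°C, beside IgG against an irrelevant variant.
5. I will stain the rosetting line and its parent with the antibodies, expecting the stained fractions to follow their rosette frequencies.

If staining, binding and disruption agree, I will report this variant as the adhesin. If the domain binds but its antibody does not disrupt, I will keep the candidate, because some antibodies miss the binding site. If nothing binds, I will check folding and then move to the other domains. Should rosettes withstand 5 µg/ml trypsin for five minutes, I will consider another adhesin family.

The order therefore needs two constructs from one gene, and I see no reason to add proteins from the minor transcripts.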